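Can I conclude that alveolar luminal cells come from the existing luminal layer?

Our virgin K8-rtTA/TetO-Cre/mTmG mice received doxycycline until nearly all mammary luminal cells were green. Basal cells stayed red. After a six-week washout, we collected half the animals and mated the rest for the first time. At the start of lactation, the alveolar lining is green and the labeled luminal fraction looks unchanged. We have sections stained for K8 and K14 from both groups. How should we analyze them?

Yes, the ordinary reading applies, provided the counts confirm your impression. Pregnancy causes trouble when the driver is K14-rtTA/TetO-Cre, which can mark luminal cells without doxycycline and create small clones that look basal-derived. Such clones mean little unless they exceed the background in never-induced mice at the same stage. You used K8-rtTA through a first pregnancy, where that leak has not been detected, and your luminal cells were nearly all labeled before mating. Go ahead with a standard comparison.

1. Choose fields systematically across each gland, without selecting them by GFP signal.
2. Identify luminal cells by position and K8 staining, and basal cells by position and K14 staining. Use thin optical sections, since membrane GFP can be assigned to the wrong neighbor.
3. For each mouse, divide GFP-positive luminal cells by all luminal cells counted. Score ducts and alveoli separately in the lactating animals, so that stable ducts cannot hide a change in alveoli.
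4. Score GFP in basal cells at both stages to confirm that the label remains luminal.
5. Subtract the virgin mean from each lactation mean and calculate confidence intervals, using mice as replicates.
6. Interpret the differences. A substantial supply of cells from an unlabeled source would lower the green fraction. If it does fall, consider expansion of luminal cells that escaped labeling before you invoke basal cells.

If the fraction holds, report that existing luminal cells account for the alveolar luminal population within the precision of your measurement. Give the interval, because a very small contribution from elsewhere could go unnoticed.

Keep that claim to this driver and this pregnancy. Information on driver background is sparse, so if you change drivers or extend to later pregnancies, check it in matched animals that never received doxycycline.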